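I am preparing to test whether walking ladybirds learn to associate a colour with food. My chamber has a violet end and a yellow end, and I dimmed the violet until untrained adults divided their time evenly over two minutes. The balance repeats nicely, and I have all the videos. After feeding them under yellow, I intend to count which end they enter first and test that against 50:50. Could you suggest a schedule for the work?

Testing against 50:50 could credit your ladybirds with learning they never did. Time is roughly the fraction entering multiplied by the mean stay. If violet holds them longer, your match will have dimmed it until most enter yellow first, and repeating the match would not expose this. I cannot say which colour holds ladybirds longer, so measure it.

1. Rescore your videos for first entry, and plot the fraction at each end every second. Curves that separate and then cross indicate cancelling biases.
2. Show each light alone and count the fraction leaving after entry. Unequal fractions warn that time and first choice will disagree.
3. Most importantly, calibrate on first entry at your final trial length. Try several intensity ratios, fit the fraction entering yellow first against log ratio, and take the 0.5 point.
4. Confirm with fresh animals, requiring the confidence interval to fall within a preset margin.
5. Compare trained animals with controls given the same light exposure.

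If you need both entries and time balanced and they disagree, try another colour pair. Further dimming will probably just swap the biases.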